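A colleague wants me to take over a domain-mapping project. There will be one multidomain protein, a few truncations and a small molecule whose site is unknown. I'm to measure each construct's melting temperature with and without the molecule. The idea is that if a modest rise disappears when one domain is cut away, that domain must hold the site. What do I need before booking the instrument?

I need to know whether a mere detergent would draw the same map. In human Hsp70 calorimetry, CHAPS produces a 1–2°C rise that is lost on truncation, so losing a shift doesn't establish a site. That isn't established for other proteins, and reports vary by lab, but checking mine costs little. I'll watch the sign too, since detergents can destabilize proteins.

Every construct therefore gets four conditions in triplicate: vehicle, our molecule, a known ligand and CHAPS. I'll use 7.5 µM protein, 100 µM additive and matched buffer with 1% DMSO, then subtract each construct's own vehicle melting temperature.

If CHAPS tracks our molecule, the location stays open, though the molecule may still be useful. If CHAPS is inert or pushes the other way, I have a candidate domain.

Neither outcome finishes the job, so I'll also book isothermal titration calorimetry, subtracting dilution heats and using the known ligand as my positive control. If binding saturates and depends on the domain, I'll assign it. If it won't saturate, I can't tell weak binding from nonspecific contact, and I'll leave the site unassigned pending a structure.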